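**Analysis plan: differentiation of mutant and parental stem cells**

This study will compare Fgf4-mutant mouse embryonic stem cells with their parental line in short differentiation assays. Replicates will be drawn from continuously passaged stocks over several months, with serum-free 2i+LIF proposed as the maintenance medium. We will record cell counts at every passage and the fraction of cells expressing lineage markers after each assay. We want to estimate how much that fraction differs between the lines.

The detail that matters is that cells lacking FGF4 would spend months without serum. Bench experience with Fgf4-mutant E14tg2a subclones carrying inducible GATA4-mCherry is that they proliferate much more slowly under prolonged serum-free 2i+LIF, even though the medium already inhibits MEK. A shared schedule could therefore leave later replicates short of mutants.

We will instead maintain mutants on fibronectin in N2B27 containing 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. This recipe is workable but has not been shown to outperform others. For lines of another background, we will check growth with and without serum.

Fold expansion, F, will be calculated as cells harvested over cells seeded, and splits will be no thinner than 1:F. Any growth deficit will be reported without attributing it to FGF4, since the additional editing and subcloning could also be responsible.

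Serum will be withdrawn at least one day before each assay. Because its effects may persist, the primary comparison will include only mutant and parental cultures with matching serum exposure and withdrawal times.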